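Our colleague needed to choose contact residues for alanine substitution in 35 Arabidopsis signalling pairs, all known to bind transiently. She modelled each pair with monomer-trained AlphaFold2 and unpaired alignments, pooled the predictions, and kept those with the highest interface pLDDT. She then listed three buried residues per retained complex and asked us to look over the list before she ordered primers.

The residue list depends on correct poses, so redo the selection by interface energy. Confidence scores, even interface pLDDT, more often confuse roughly correct poses with wrong ones, whose chains frequently barely touch. Run Rosetta FastRelax on every model, with backbone and side chains constrained to their starting coordinates and ramping off. Calculate cross-interface energy in InterfaceAnalyzer with REF15, and choose residues from models at about −16 Rosetta units or lower, even if confidence is middling. Results elsewhere are mixed, so check the score and cutoff on similar solved complexes before ordering.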